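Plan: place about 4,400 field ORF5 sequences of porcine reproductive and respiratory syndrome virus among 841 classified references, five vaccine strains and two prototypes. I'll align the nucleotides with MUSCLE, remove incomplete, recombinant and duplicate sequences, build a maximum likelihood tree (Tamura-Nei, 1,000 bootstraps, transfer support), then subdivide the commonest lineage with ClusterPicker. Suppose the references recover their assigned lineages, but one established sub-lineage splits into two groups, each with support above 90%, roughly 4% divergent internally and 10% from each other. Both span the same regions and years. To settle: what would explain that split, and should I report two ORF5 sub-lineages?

The natural reading is that the sub-lineage contains two diverged clades circulating together. Their shared regions and years argue against a split produced by where or when samples were collected, recombinants have been removed, and the references fall where they should.

Could the split depend on using nucleotides, which count silent changes? An amino acid tree might resolve it less clearly, but silent substitutions are valid evidence of descent, and ORF5 lineages are defined on nucleotides. They would mislead mainly if sites were saturated, which is not a serious concern at 10% divergence with a substitution model applied. Across roughly 600 bases, the groups differ at about 60 positions, against about 24 within each, which is ample signal. A protein tree would discard much of it and give more weight to GP5 sites under immune selection.

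The split holds and is best explained by two branches descending separately from a common ancestor. I'll report two ORF5 sub-lineages, with their support values, distances and ClusterPicker thresholds.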